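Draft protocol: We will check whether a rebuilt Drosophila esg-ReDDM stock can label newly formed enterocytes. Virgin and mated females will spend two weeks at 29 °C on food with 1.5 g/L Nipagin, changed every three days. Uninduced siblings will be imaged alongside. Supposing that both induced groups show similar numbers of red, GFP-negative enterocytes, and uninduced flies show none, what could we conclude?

Comments: These groups differ in their surroundings as well as their mating status, which can make a control respond as strongly as a treated animal. Virgin food can grow slime, probably because it lacks larvae, and microbial stress increases renewal. In a test of mating, similar counts would call for inspecting the food and perhaps doubling Nipagin.

Your question, however, is whether new cells get labelled. Slime may well form, but an enterocyte made under stress is still new. The supposed result would show that the stock labels progenitors' descendants, whatever prompted their production.

1. Keep the food and schedule as drafted.
2. Image induced and uninduced guts with identical settings.
3. Confirm green progenitors and red-only enterocytes after induction.
4. Record that the stock labels new enterocytes.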